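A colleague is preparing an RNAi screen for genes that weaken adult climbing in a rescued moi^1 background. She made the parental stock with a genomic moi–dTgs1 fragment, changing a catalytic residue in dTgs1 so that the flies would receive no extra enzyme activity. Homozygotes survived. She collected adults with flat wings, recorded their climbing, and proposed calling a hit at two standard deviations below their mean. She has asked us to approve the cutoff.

The inactivated dTgs1 is what needs attention. That design assumes the mutant chromosome supplies a normal amount of the enzyme, but Moi and dTgs1 share a transcript, and moi^1 leaves only about half the usual dTgs1. Her flies can therefore be viable yet impaired. If they climb poorly or erratically, the cutoff will sit too low and real hits will be missed.

The essential revision is to remake the stock with both coding sequences intact and naturally arranged. A tubulin promoter is known to work with this fragment, whereas a native promoter would need validating. Her present construct remains useful for assigning phenotypes to dTgs1 activity.

She should then complete three checks.

1. Run replicated dTgs1 western blots on wild type, unrescued mutants and rescued mutants, collected before the unrescued larvae die. Divide each band by its loading control, then by the same ratio in wild type. Include a moi-only rescue, since an antibody may also detect inactive enzyme. A shortage that remains with moi alone and disappears with both genes shows that the allele affects both.
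2. Count larval contractions and score wing expansion in every emerging adult. Selecting flat wings first discarded evidence of incomplete rescue. Then compare climbing with background-matched wild type.
3. Address her dosage concern by comparing wild-type flies carrying zero, one and two transgene copies, with matched insertion-site controls. One or two copies are compatible with survival, although Gal4-driven dTgs1 overexpression can be lethal under some conditions.

The support for this design covers protein level, survival, adult morphology and larval movement for this one allele. It does not establish normal adult climbing, so her own comparison must settle that. We should approve a cutoff only after it has been recalculated from the validated stock.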